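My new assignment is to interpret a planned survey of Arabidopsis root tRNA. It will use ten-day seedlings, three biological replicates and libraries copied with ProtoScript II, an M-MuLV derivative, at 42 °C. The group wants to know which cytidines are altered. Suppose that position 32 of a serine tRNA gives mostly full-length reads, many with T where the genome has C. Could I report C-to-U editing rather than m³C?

To exclude methylation, I would have to argue that this enzyme would have stopped at it. That expectation comes from its family's general character. Whenever I infer a tool's response to a particular obstacle that way, I risk eliminating the true explanation, since overall accuracy needn't predict what happens at any one altered base.

Here a real U and a miscopied m³C could both appear as T in a full-length read. I could end up announcing editing at a methylated site.

In human tRNA, ProtoScript II does read through m³C, producing mainly C-to-T changes. For reasons unknown, it can even stop less than error-prone HIV-1 RT, and mutate slightly more than that enzyme or the m¹A specialist RT-1306. I should suspect similar read-through in plants and test for it.

I'll request a synthetic m³C spike-in and a portion treated with AlkB D135S for two hours at 25 °C. Both portions will get ProtoScript II in its supplied buffer, with 1 mM dNTPs and 10 mM DTT, for an hour at 42 °C and 16 hours at 35 °C. A true U should persist. If the mismatch rate falls by half or more, I'll report candidate m³C.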